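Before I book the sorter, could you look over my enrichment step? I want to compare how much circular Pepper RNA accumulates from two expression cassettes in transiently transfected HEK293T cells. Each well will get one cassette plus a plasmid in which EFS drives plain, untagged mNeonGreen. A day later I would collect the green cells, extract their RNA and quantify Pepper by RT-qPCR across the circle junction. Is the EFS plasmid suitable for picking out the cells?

Keep the EFS plasmid and sort as planned. EFS causes trouble in transiently transfected HEK293T cells when it drives a tDeg-tagged reporter, which is meant to stay dark until Pepper binds. That reporter glows without Pepper and activates only about twofold, so it belongs under UbC. Your mNeonGreen has no degron and only marks transfected cells, while the RNA measurement comes from RT-qPCR. Brightness regardless of Pepper is exactly what you want from a marker. Collect the green cells with the same gate for both cassettes and compare their Pepper levels.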